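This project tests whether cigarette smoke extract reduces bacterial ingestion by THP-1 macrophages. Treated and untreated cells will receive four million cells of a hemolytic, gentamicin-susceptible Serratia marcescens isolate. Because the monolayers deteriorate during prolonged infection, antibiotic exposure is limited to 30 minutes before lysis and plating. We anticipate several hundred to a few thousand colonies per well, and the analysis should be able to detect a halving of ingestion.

The anticipated counts are a tiny fraction of input, which makes completeness of killing the main analytical risk. A routine dose achieving 99.9% would spare 4,000 external bacteria, enough to obscure a halving, and washing would remove only some.

The concentration will therefore be fixed beforehand. Four million bacteria in assay medium lacking cells will receive 0.25, 0.5, 1 or 2 mg/mL gentamicin for 30 minutes at 37 °C. Whole samples will be washed and plated, and we will specify the smallest concentration with no survivors on repeated testing. Limited evidence suggests 1 mg/mL for Bordetella bronchiseptica, but Serratia may differ. Input multiplied by cell-free fractional survival must be much smaller than our lowest count.

Bacteria will settle unaided, because centrifuging a cytotoxic isolate promotes leakage of drug into macrophages. If lactate dehydrogenase after antibiotic treatment exceeds matched uninfected wells, we will lower the inoculum or shorten infection.

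The endpoint, 100 × viable output / viable input, will be compared between treatments within each run and checked by differential staining of internal and external bacteria.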